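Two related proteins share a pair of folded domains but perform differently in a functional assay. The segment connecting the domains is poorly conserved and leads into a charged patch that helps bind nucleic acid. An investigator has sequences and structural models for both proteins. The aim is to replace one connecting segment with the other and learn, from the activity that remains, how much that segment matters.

The measured change in activity reflects all differences between chimera and recipient. It isolates the linker only if the charged motif stays the same.

Suppose that motif contains D residues in the donor and R in the recipient, and ends at an equivalent position in both. Cutting R residues back from that position preserves the recipient's motif. When D exceeds R, however, the donor fragment retains D − R motif residues. The assembled motif then has R + (D − R) = D residues. It has grown, although the alignment is gapless and total length is unchanged.

The cut must therefore be located separately in each parent. Align the complete motifs end to end, with D − R gap positions inside the shorter one. Copy the donor from just after the upstream domain to just before its motif, then append the recipient from its first motif residue onward. Accept a length change equal to donor linker length minus recipient linker length. Confirm that the assembled motif has the recipient's sequence and charge.

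One surplus residue may turn partial activity into none, although support comes from a single paralog pair. Test disputed residues present and absent, beside wild type at matched expression. A neutral replacement helps distinguish charge from spacing.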